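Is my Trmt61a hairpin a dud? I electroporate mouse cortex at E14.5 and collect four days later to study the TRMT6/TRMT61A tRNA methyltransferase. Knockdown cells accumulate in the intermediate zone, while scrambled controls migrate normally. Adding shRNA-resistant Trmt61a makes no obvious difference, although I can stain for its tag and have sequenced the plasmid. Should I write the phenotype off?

Not yet. Try resistant Trmt61a plus Trmt6, driven in the same cells. TRMT61A needs its partner to work, and endogenous TRMT6 may be too scarce to support the added protein even though you never targeted it. Tag staining does not demonstrate assembly.

Run the hairpin with empty vector, each subunit separately, and both together, alongside your scrambled control. If only the pair restores migration, that supports an on-target phenotype. This is not established for every complex, so treat it as a test, but one subunit failing cannot convict your hairpin.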